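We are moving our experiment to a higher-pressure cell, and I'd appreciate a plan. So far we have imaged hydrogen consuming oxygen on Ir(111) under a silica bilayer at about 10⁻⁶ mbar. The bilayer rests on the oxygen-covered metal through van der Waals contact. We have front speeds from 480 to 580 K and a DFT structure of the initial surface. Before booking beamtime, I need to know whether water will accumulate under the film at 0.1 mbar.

The van der Waals contact is what catches my eye. No bond sets the film's lateral position, and your initial structure doesn't say where it goes as oxygen disappears. Its placement can change a barrier by something like 0.7 eV and water escape by many orders of magnitude. One calculation could therefore predict either trapping or free escape. Freezing the film would also deny it room to lift.

1. Generate every state from your optimized structure, always relaxing the adsorbates and upper iridium layers.

2. Make a pinned set, with x and y of every silica atom held at their original values and z free. This represents a sheet anchored over unreacted surface.

3. Make a sliding set, with all silica coordinates free, and record the displacement.

4. Run nudged elastic bands within each set, keeping their energies apart, and on bare iridium for reference. Use low oxygen coverage for hydrogen dissociation and intermediate coverage for water formation.

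5. Follow hydrogen inward and water outward through each silica layer. Take the top of the whole path as the transition state for hydrogen adsorption and desorption.

6. Obtain rate constants from k = (k_BT/h) exp(−ΔG‡/k_BT), with site area and pressure factors. Solve a separate kinetic model for each set at both pressures.

7. Scale forward and reverse constants in pairs to find the influential steps. Check against your front speeds and their apparent activation energy. Both models may fit if hydrogen entry governs the front, so a good fit won't validate the escape barrier.

8. In each model, estimate water coverage as the formation rate per site divided by the escape constant. A value approaching or exceeding one signals trapping.

If both coverages are tiny, with several orders of magnitude to spare for rate errors, accumulation is unlikely. If both are large, expect it. If they disagree, report the range and use the beamtime to watch for water while raising the pressure in stages.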